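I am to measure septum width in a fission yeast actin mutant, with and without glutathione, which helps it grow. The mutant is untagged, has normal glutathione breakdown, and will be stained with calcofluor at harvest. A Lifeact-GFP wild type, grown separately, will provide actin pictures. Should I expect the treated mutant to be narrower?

An actin probe in a shape experiment makes me pause, because a label acting on living machinery can change the controls too. Lifeact-GFP can apparently correct part of a mutant's shape, leaving a treatment little to improve. But it must be inside the cells as they grow, and mine have none. The tagged wild type can't influence another flask.

So I'll compare the two mutant cultures as planned, confirming the growth benefit in the same medium. I shouldn't count on narrowing, since growth can improve while width stays put. An unchanged width would stand for these conditions. Whether intact glutathione could do more is a separate question, which I'd approach by deleting a degrading enzyme and looking for stronger rescue.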